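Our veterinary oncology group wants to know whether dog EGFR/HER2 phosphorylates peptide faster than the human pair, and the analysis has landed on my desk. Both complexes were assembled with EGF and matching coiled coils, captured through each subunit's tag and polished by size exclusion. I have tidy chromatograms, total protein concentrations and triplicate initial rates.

A rate difference could simply reflect composition, because either sample might still be about half EGFR homodimer. I will measure each EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. With only those two dimers present, the heterodimer share is f = 2/(R + 1). After assaying each animal's EGFR alone, I can estimate per-dimer turnover as [k_sample − (1 − f) × k_homodimer]/f, assuming independence. Replacing human EGFR's dimerization arm disrupts homodimers while sparing HER2 pairing and phosphorylation, so I will use that as a cross-check, verifying the dog version and remeasuring R for both.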